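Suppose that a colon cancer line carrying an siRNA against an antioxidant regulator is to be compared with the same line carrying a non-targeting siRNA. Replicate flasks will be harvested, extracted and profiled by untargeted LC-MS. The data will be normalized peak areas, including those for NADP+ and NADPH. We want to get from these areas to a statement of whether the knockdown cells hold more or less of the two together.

A hasty reading could announce a larger pool when the pool has actually shrunk. Untargeted workflows can make this error despite replicates and controls, although it is known from only one lung cancer cell case, and its frequency elsewhere is unknown.

For either form, write the reported signal as S = A × H × E × K × N. Here A is the amount per living cell, H is the factor by which harvest alters it, E is extraction recovery, K is instrument response, and N is the number of cells sampled divided by the normalizer.

Dividing knockdown by control gives the true ratio multiplied by the ratios of the other four factors. These cancel only if they are alike in both groups. Replication reduces scatter but leaves systematic differences intact. The algebra shows how a reversal is possible, but the actual cause has not been identified, so we address all the factors together.

H and E are already fixed in an old extract. We therefore need fresh cultures of the same groups, with five replicates a workable number, whatever related markers such as nicotinamide riboside suggest.

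To limit H, give two PBS washes and quench directly on dry ice, without trypsin, in acidified 2:2:1 acetonitrile:methanol:water.

To protect E, promptly raise the pH to 8 with 3 parts of 2 M ammonium bicarbonate to 22 parts of extract, since NADPH is unstable in acid. Freeze-thaw and sonicate three times, then centrifuge, keeping everything on ice.

To determine K, include 15N5-ADP in the quench solvent as internal standard and calibrate each form by targeted LC-MS. The two amounts can then be summed.

To settle N, divide by cell number in both assays.

If they disagree, spiking each form into both groups at extraction tests E but not H. Tracing [1,2-13C]glucose informs on pentose phosphate NADPH production but does not measure A.

Accept a direction on which the assays agree. Otherwise report the targeted one with the disagreement, withholding both if unequal recovery could have produced it.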